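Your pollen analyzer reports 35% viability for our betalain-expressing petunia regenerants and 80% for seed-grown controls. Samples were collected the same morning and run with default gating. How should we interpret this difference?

Treat it as a probably real drop in viability, but don't attribute it to betalain yet. You are comparing regenerants with seed-grown plants, so tissue culture and the transgene are confounded, and default gates may not suit both.

Check the measurement first, since that's quickest. Run fresh and heat-killed pollen from each group, and reset the gates if they cut through a population. Larger grains can shift impedance signals, while pigment can interfere with optical readings. Then germinate fresh pollen for two to three hours in Brewbaker and Kwack medium with 10% sucrose, scoring 200 grains per plant. If the gap disappears, suspect the measurement.

If it persists, my first suspect is tissue culture, particularly altered ploidy, which leaf flow cytometry will reveal. Next is heavy betalain expression, especially if viability falls with color intensity across independent diploid lines. A single line near half the control value could have an insertion or rearrangement that kills pollen. Empty-vector or nontransgenic regenerants are the best controls for separating these.

For the repeat, sample three freshly opened flowers per plant with equal time from collection to reading, and report each line separately. Pollen at 35% is usually enough for seed with generous hand pollination. Otherwise, use diploid regenerants as females and compare pigmented and unpigmented progeny.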